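In Huh-7 hepatoma cells dosed by calcium-enhanced uptake, an LNA gapmer (a locked nucleic acid antisense oligo) whose liver-targeted form is hepatotoxic in mice causes markedly less cell death in glucose medium than in galactose medium. It also activates the apoptosis enzymes caspase 3/7 less strongly in glucose. Glucose cultures still respond weakly, but screening only in ordinary medium understates this toxicity.

The likely explanation is that glucose lets cells survive mitochondrial injury through glycolysis, while galactose makes them depend on mitochondria. Alternatively, glucose withdrawal with high calcium may increase oligo uptake or vulnerability to any stress.

For a clearer signal, replace glucose with galactose. A workable recipe is glucose-free medium with 10 mM galactose, 10% fetal bovine serum and 9 mM CaCl₂, with 2 µM oligo for 2–5 days. For a dose series, use 0.125–2 µM and read viability at 72 hours. At 2 µM, toxicity emerges at about two days and cell loss by three, so do not trust an earlier negative.

The effect is known for one sequence in one cell line. Pairing that gapmer with a protective peptide nucleic acid strand makes it tolerated in mice and harmless in galactose. Whether safe single-stranded gapmers also stay harmless isn't established. Caspase activation in culture also does not demonstrate apoptosis in the liver, where it can be undetectable despite injury.

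For other sequences, chemistries, delivery methods or cells, such as HepG2 or primary hepatocytes, check on one plate:

1. Prepare matched glucose and galactose media, both with 9 mM CaCl₂ if you use calcium-enhanced uptake.
2. In each, test no oligo, a known hepatotoxic gapmer and a single-stranded gapmer tolerated in animals. Dose at 2 µM for calcium-enhanced uptake or at your usual level for other methods.
3. Read caspase 3/7 at 48 hours or viability at 72 hours. Subtract cell-free blanks and divide by the signal from untreated cells in the same medium.

If untreated or tolerated wells suffer, adjust the medium, calcium or dose before screening. If neither medium shows toxicity, check uptake and extend exposure before trusting a negative.

In Huh-7 cells, ordinary calcium-enriched glucose medium remains suitable for ranking knockdown activity at 24 hours. An oligo that is already clearly toxic in glucose needs no galactose test to be flagged. For toxicity screening, keep glucose if your toxic and tolerated controls separate at least as well there. If they separate better in galactose, screen in galactose.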